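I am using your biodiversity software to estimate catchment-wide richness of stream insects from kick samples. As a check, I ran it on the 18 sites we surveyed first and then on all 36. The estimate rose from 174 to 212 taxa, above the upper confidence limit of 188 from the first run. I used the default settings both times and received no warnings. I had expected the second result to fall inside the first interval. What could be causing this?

Most likely the first estimate was too low because 18 sites missed many rare taxa. Common estimators such as Chao2 give a lower bound that rises with effort, and their intervals cover sampling noise but not this bias, so no warning would appear.

Alternatively, the later sites may have added new stream types or seasons, or identification may have changed. Check the names first, merging synonyms and standardising taxonomic level. Then run about 100 random subsets of 18 sites. If they centre near 174, effort explains the rise. If they centre nearer 212, your first sites were unrepresentative, so spread future sampling across stream types.

If the estimate is still climbing at 36 sites, report 212 as an estimated minimum. For a firmer figure, use iNEXT in R to extrapolate to 72 sites at most.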